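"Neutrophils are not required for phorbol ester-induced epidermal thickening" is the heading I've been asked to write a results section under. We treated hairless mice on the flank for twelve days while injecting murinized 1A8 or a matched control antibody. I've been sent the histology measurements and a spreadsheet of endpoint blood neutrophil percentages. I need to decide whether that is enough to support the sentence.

It isn't enough, because the spreadsheet can't reveal what replaced the neutrophils. Murinized 1A8 can remove them all yet boost circulating and skin monocytes, which might keep the epidermis thick. Support for that worry is modest, and compensation is only a possibility, but I can check for the boost.

I'll ask for absolute neutrophil and monocyte numbers in inflamed antibody and isotype groups, gated independently of the masked Ly6G. We need blood per microliter at baseline, a day after doses and before redosing, plus a fixed area of endpoint flank. Adding monocyte percentages wouldn't help, since those grow whenever neutrophils disappear. I'll examine depleted-over-control ratios and their confidence intervals for movement in either direction.

Convincingly stable monocytes would settle this concern. An increase means repeating with something like rat 1A8, with its own control and proof that monocytes stay flat. Because it depletes less well, I'd also need substantial neutrophil loss in the flank itself. If thickening persists under both regimens on those terms, I can defend the heading.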